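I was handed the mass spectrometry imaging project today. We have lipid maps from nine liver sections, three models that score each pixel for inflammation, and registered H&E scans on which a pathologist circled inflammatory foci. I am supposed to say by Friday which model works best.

My negatives would just be whatever nobody circled. If an entire focus was overlooked, the model that finds it loses points, so I need to check the labels first. I will pool high-scoring uncircled locations from all three models, then add equally many random locations and some circled ones. A second pathologist will grade shuffled crops without seeing groups or scores. If my candidates grade above the random crops and resemble the circled ones, that points to missed foci. If they resemble the random crops, the models are probably wrong.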